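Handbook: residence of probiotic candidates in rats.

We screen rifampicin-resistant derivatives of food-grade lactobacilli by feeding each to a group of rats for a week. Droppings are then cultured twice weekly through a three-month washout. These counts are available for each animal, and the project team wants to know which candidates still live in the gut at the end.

Most people would declare a candidate gone after several negative cultures. However, gut bacteria can persist through months of negative feces, sometimes at 10 to 100 times the fecal detection limit. The evidence is limited and concerns enterobacteria in mice, so check it in your rats.

1. Retain every rat through washout and collect final droppings, since negative animals may be carriers.
2. At necropsy, collect proximal small intestinal, ileal, cecal and colonic contents separately, because residence may be regional.
3. Weigh, homogenize, dilute and plate on the rifampicin agar used for droppings, so that counts are comparable.
4. Calculate CFU/g as colonies × dilution factor × suspension volume ÷ (plated volume × sample mass). Enter one colony to find each detection limit, which is higher for small samples.
5. Compare candidates by load and fraction of positive rats within each segment, since this measures residence directly.
6. Verify colonies from fecal-negative rats, because resistant natives can grow too. If nothing grows, report the candidate as undetected at those sites and limits.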